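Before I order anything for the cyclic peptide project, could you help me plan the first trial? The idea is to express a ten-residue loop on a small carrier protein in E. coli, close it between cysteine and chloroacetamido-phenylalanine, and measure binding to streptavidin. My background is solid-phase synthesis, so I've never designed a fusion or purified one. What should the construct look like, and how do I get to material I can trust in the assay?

I'd put the loop on the C-terminus of SUMO and assay the intact fusion first. SUMO expresses well, the yeast version has no cysteine, and its protease can release the peptide later. Start tag-free, since His tagging with nickel purification can give dimers and oligomers with this amino acid. A short loop may escape this, and nickel is easier for a first purification, so order an N-terminally His-tagged version too and compare them by SDS-PAGE.

1. Order a T7 plasmid encoding SUMO, a short flexible spacer and a published cyclic streptavidin binder, with cysteine and an amber codon at the bridge positions. Terminate with an ochre codon. Include cysteine-to-serine and scrambled controls, and avoid Strep or biotinylation tags.
2. Get BL21(DE3), Q anion-exchange and nickel resins, SUMO protease, the amino acid and a compatible synthetase/tRNA plasmid validated for it, with a different antibiotic marker.
3. Grow 50 mL cultures carrying both plasmids to OD600 0.6. Add 1 mM amino acid, 0.5 mM IPTG and any synthetase inducer, then shake overnight at 25 °C. Include a culture without amino acid to reveal misincorporation.
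4. Sonicate in 20 mM Bis-Tris, pH 6.5, spin, and load the supernatant on Q resin, since SUMO is acidic. Elute with a gradient to 500 mM NaCl. For the tagged version, use 50 mM phosphate, 300 mM NaCl, pH 8, and nickel resin. Wash with 20 mM imidazole and elute with 250 mM. Omit thiol reductants, which consume chloroacetamide.
5. Check by intact LC-MS for the 36 Da loss on cyclisation. If it is incomplete, incubate at about 20 µM and pH 8.5 overnight at room temperature before judging the design. Closed material should not react with iodoacetamide. Look also for glutathione adducts and chains truncated at the amber codon, which copurify. If truncation is substantial, a C-terminal His tag selects full-length chains, but recheck for oligomers.
6. Isolate monomer by gel filtration, since dimers exaggerate affinity, and aim for over 90% cyclic product.
7. Measure binding by BLI or SPR on immobilised streptavidin, starting with 10 nM to 30 µM fusion. Carrier alone should not bind, and blocking with biotin should abolish the signal.

If the fusion stays heterogeneous, cleave it and purify the peptide by reversed-phase HPLC, remembering that 10 mg of fusion gives only about 1 mg. With your background, I'd also make the same macrocycle on resin first, to confirm that this bridge preserves binding before you buy the genes.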